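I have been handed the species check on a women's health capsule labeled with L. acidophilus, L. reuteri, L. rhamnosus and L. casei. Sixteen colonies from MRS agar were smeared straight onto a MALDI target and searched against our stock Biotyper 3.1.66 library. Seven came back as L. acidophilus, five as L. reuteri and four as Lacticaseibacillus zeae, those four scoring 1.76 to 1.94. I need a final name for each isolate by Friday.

First I should run an L. rhamnosus PCR on those four isolates. With supplement colonies, direct smears and this library, L. zeae at 1.7 to 2.0 most likely means L. rhamnosus.

L. casei is tempting, since it is on the label, is the closest relative of L. zeae and has only one reference spectrum. But that argument assumes L. rhamnosus would have matched one of its own thirteen entries, and it misses them fairly often.

I need primers known to exclude L. zeae and L. casei. L. rhamnosus will be my positive control, with L. zeae, L. casei and L. paracasei as negatives. Positives get a second, independent assay. Sequencing 16S can support L. rhamnosus, although it separates L. casei from L. zeae poorly. If amplifiable DNA tests negative, I will try L. casei and L. paracasei assays, then housekeeping gene sequencing.

Meanwhile, I can respot with 70% formic acid, which may improve the spectra. The evidence for this pattern is narrow, so I will rename nothing until it is confirmed.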